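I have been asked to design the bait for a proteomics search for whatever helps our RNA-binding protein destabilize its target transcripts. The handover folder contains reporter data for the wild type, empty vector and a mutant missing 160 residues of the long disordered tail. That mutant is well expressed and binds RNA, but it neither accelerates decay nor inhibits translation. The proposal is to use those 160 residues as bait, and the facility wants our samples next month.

My bait has to contain the working element, and I don't yet know where that is. Cutting out 160 residues might have disabled something beside them or sent the protein to the wrong place. RNA binding only vouches for the RNA-binding domain. With the wrong bait, I could collect perfectly real binders that have nothing to do with decay. A disordered tail suits finer mapping, so I'll do that first.

1. I'll shorten a single isoform stepwise from either end to find the smallest active piece, tethering pieces to the reporter if they cannot bind it. If one works without the 160 residues, they aren't essential.

2. In the full protein, I'll remove adjoining windows of 10 to 25 residues throughout that interval and both flanks, then split any window that matters. The flanks are what the old experiment never examined.

3. I'll express each result as (mutant − empty vector)/(wild type − empty vector), using that run's controls. Replicate scatter will tell me whether weak activity differs from none. Everything gets a tag, since short pieces may lose our antibody's epitope.

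4. I'll align the two maps. An internal hit supports the proposed bait. A hit only in a flank that also works as a fragment moves the bait there. With no hits, I'll use fragments to explore redundancy, spacing and folding.

5. I'll fill each sensitive window with scrambled or unrelated residues of matching length, scoring decay and translation separately. A window could be a spacer for one and sequence-dependent for the other. If decay survives replacement, that window is probably a spacer and makes poor bait.

6. I'll check that the required segment sits inside the smallest active piece and that this piece retains the original specificity.

Then we can search for partners. Candidates binding the mapped segment will face several small mutations at different contacts, with lost binding confirmed in our cells. If decay continues, that counts against the candidate, though it won't name the right one.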